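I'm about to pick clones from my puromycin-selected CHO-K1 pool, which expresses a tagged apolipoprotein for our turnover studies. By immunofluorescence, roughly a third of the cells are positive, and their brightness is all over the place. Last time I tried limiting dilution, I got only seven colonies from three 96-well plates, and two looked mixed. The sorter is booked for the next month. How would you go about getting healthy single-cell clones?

I'd use cloning rings, since CHO-K1 forms compact colonies and grows more readily in a shared dish.

- Seed 50, 100 and 300 cells per 10 cm dish from a strained, log-phase suspension, as clumps give mixed colonies.
- Use F-12 with 10% serum, omitting puromycin until colonies establish.
- Mark isolated single cells the next morning, then pick their colonies at 8 to 12 days.
- Take about 36, expecting roughly a dozen positives. Restore puromycin and keep several with uniform, moderate staining, since overexpression can distort turnover.

Freeze early and subclone any that look mixed. If you prefer limiting dilution, dilute serially to 0.5 cells per well in 50% filtered conditioned medium with 20% serum, and check for single cells on day one.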